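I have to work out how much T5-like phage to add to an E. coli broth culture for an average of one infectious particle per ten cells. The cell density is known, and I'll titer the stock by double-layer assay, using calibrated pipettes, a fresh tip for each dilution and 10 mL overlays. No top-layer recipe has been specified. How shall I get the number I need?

Carryover down the dilution series is what people generally worry about, and fresh tips take care of it. But I'll be counting something in a gel and then using it in a liquid. If a count requires movement through an obstructing medium, it can leave out individuals that work perfectly well once the obstruction is gone. Any dose calculated from it will then be too large.

My overlay is that medium. Firm gels reduce plaque numbers for this kind of phage, probably by impeding its travel between cells. If I borrowed a standard 0.75% recipe, I could undercount about fourfold. I'd then add roughly four particles per ten cells while recording one, and many more cells would be infected in the first round than I intended.

I'll therefore weigh out 3 g of ordinary agar per liter of broth and pour it over 1.5% bases. Agarose at the same 0.3% would set nicely, but can cost a third of the count and half the plaque diameter. To see whether my gel is soft enough, I'll put a single dilution series into 0.2%, 0.3% and 0.5% agar, with paired plates and identical host density and incubation, and do this three times independently. If 0.2% gives no real gain over 0.3%, I'll calculate the dose from the 0.3% titer.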